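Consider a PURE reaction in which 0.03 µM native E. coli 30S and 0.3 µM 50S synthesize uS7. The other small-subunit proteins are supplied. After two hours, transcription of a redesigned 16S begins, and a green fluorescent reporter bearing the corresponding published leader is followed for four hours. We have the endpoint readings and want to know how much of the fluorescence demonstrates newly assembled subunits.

Let N be native output from a normal Shine–Dalgarno (SD) reporter, W native output from the candidate, and E new-subunit output from the candidate. Neglecting competition, fluorescence above the blank is

F = E + W = E + LN, where leak L = W/N.

Reading F as assembly therefore requires discrimination, D = E/W, to be large. If weak new subunits give E = 0.1N and L is 0.1, half the signal is false. Since L varies between laboratories from undetectable to about 0.1, it cannot be borrowed. Measure both reporters with each subunit type separately, including a blank without 16S.

New-subunit translation of other messages appears nowhere in F. Orthogonality is thus needed on one side only, to make W small.

If the published site leaks, this suggests using the complement of the standard strong SD, which resembles the native anti-SD and should pair poorly with it. Complementing the new 16S anti-SD restores antiparallel pairing. Preserve start-codon spacing and supply bS1. Leak can then approach assay background, about 2%, but pairing arguments cannot guarantee silence, so measure L and D again.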